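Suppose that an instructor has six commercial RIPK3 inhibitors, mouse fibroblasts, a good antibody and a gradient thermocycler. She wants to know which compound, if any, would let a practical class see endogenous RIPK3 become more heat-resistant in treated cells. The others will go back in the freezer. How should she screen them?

The obvious method, a cellular thermal shift assay, asks more of a compound than binding, and tests with an added hurdle lose true positives. Counting a vaccine virus by cell damage, for example, overlooks infections that leave cells looking healthy. Indeed, GSK′872 binds purified RIPK3 without detectably shifting it in cells, which is why binding questions call for recombinant protein.

To mislead, however, an unchanged curve must be read as a failure to bind. The instructor draws no such inference. Visible stabilization is the very property she wants, and a silent binder is as useless to her as a non-binder.

She should use the ordinary cellular assay: 20 µM compound for an hour, three minutes across 49–57 °C, and blots against vehicle. Any compound giving a clear, reproducible shift will serve.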